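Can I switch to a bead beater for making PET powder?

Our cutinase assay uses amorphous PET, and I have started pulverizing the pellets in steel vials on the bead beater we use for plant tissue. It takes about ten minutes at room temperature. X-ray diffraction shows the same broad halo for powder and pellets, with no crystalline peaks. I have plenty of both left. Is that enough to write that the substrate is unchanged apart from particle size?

Best answer: Compare the height of the glass-transition heat-capacity step, ΔCp, in powder and pellets using first-heating differential scanning calorimetry. Grinding can turn mobile amorphous PET into rigid amorphous PET, which resists enzymes. Neither is crystalline, so your halo cannot settle this.

The mobile fraction is ΔCp divided by 0.405 J/(g·K). Crystallinity is melting enthalpy minus the magnitude of cold-crystallization enthalpy, all divided by 140 J/g. The remainder is rigid amorphous. If mobile has fallen and rigid has risen beyond measurement uncertainty, remake the powder with liquid-nitrogen cooling and retest.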